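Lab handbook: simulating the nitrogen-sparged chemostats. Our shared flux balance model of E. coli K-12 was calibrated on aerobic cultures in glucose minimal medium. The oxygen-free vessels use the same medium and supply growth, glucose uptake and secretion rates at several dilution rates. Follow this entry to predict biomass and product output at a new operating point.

1. **Discard both aerobic ATP maintenance parameters.** This matters most. They total about 70 mmol/gDW/h in fast growth, against a nearly constant 20 anaerobically, so closing oxygen alone overcharges fast fermentation about threefold.
2. **Close oxygen uptake and fix measured growth and succinate secretion.** Use measured biomass composition if available, since it affects precursor costs.
3. **Find the maintenance flux at which minimum glucose uptake matches each measurement.** Fermentative ATP yields are well established, so uptake constrains this flux well.
4. **Fit a fresh slope and intercept against growth rate.** The slope may be near zero, which rescaling the aerobic line would miss.
5. **Enter the intercept as the maintenance lower bound and the slope in the biomass reaction.** Change ATP, water, ADP, phosphate and protons together to stay balanced, and keep building-block ATP.
6. **Check against withheld acetate, ethanol and formate rates.** Experience elsewhere is mixed, so the pattern may not hold in your vessels.
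7. **Refit when the substrate or growth limitation changes.** Each can give a different maintenance line.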